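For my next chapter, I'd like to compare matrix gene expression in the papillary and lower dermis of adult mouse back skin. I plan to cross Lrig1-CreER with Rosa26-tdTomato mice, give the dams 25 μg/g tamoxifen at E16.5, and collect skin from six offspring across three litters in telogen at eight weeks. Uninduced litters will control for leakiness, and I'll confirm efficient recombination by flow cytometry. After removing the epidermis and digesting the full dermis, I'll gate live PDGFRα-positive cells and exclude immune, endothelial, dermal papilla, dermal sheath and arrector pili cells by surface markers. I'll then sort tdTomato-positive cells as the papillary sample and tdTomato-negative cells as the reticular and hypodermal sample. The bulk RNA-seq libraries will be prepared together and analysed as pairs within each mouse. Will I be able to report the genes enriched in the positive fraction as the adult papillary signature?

Your tdTomato label records that a cell's ancestor expressed Lrig1 around E16.5, whereas calling it papillary says where it sits at eight weeks. Between those dates the skin expands enormously, the fat layer develops and the follicles cycle. Even if the initial labelling is neatly confined to the upper dermis, I would expect some descendants to end up deeper. Once you digest the full thickness, you can no longer tell which ones did.

Much of the design is sound. Uninduced litters address leakiness, and pairing within mice and preparing libraries together deal with animal and batch effects. Lrig1 also labels epithelial cells, but removing the epidermis and gating on PDGFRα should exclude them. None of this establishes depth, though. Even your flow check only tells you how many cells are red, and a high percentage could reflect either thorough papillary labelling or spread through the dermis.

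Then think about what lands in the negative tube. It will hold any papillary cells that escaped recombination, along with reticular fibroblasts and the PDGFRα-positive adipocyte precursors of the hypodermis. The escaped cells would mostly weaken a true contrast. The precursors could create a misleading one, because a matrix gene shared by papillary and reticular fibroblasts will look enriched in the positive tube if those precursors express little of it. Such a result could repeat beautifully in all six mice without being papillary at all.

So no, I am fairly sure this design alone supports only a signature of adult fibroblasts descended from embryonic Lrig1-expressing cells. Since your chapter is about adult layers, I would skip the cross and sample by position. Use laser capture on eight-week telogen skin to collect papillary, reticular and hypodermal regions separately, avoiding follicles and keeping your comparison within each mouse. The papillary layer is thin, so expect to pool sections. Because captured tissue includes other cell types, check your leading matrix genes by in situ hybridisation alongside Pdgfra before calling them the papillary fibroblast signature.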